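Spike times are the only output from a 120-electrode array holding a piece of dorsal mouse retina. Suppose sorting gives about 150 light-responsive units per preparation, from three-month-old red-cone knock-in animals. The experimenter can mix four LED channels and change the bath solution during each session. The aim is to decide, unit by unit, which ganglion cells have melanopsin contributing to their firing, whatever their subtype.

Model the firing rate as r = g × max(0, S + M − θ), where S is synaptic drive, M is slow melanopsin drive, θ is threshold and g is gain.

Blockade removes S, so a response requires M > θ. This probably selects mostly M1 cells, and leaves roughly two thirds of candidates undetected.

If S instead holds the cell above threshold, two lights give Δr = g(ΔS + ΔM). Making ΔS zero exposes even a small ΔM. Matching both cone opsins removes the cone difference, and transiently saturating rods with both lights suppresses theirs. Because M develops slowly, onset firing checks that ΔS is near zero.

The model fails for sensitive cells that fire persistently or enter depolarization block, which probably explains why blockade-positive cells seldom show a spectral difference. The tests thus cover almost separate populations, and the rule must be to accept either. The procedure follows.

1. Since S is needed, begin without drugs. Following 90 minutes in darkness, interleave cone-matched, rod-saturating spectra of high and low melanopsin excitation, each given ten times for 10 s with 80 s dark intervals.
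2. Define set A by Δr > 0, high minus low, over the last 5 s or subsequent 10 s (t-test, p < 0.0025), without an equivalent increase over the first 0.5 s.
3. Eliminate S using 80 µM DNQX plus 130 µM DL-AP4, verifying the loss of 500 ms flash responses.
4. Apply ten 460 nm steps lasting 10 s, 90 s apart, at about 15.7 log melanopsin-effective photons/cm²/s. Set B contains units whose best 10 s window, between onset and 15 s after offset, exceeds the prior 10 s baseline (p < 0.0025).
5. Report A ∪ B as putative melanopsin cells. B is probably M1-enriched, units only in A are putative non-M1, and the remainder have no detected input.

Membership of A does not prove intrinsic photosensitivity, and very small M may escape detection. Laboratories have had mixed outcomes, so test the case M = 0 using melanopsin knockouts. False passes could amount to a third of your positives.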